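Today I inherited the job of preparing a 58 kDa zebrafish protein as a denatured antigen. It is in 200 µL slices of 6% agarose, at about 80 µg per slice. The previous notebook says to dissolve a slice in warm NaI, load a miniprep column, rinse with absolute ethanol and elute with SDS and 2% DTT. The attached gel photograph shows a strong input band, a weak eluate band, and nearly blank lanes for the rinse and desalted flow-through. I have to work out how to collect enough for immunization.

The protein is missing from every fraction, which suggests it is still on the silica. Better binding would therefore gain me little. I also see that DTT first appears at elution, after the heating step in which oxidation may have crosslinked the protein. Even 2% is insufficient that late, so I must get it in before the melt.

I will cover one slice with 2 mL of 7.5 M NaI and 0.8 mL of 3.75 M NaCl, giving 5 M and 1 M. Into those 3 mL goes 30 mg of fresh DTT, while the tube is still cold. The agarose works out to 6 divided by 15, or 0.4%, safely under the 0.8% limit. I will set the pH just below 5, although that mainly helps smaller proteins.

Then I will warm it just until dissolved, load it in several spins, rinse with absolute ethanol and elute with 0.1% SDS in 20 mM Tris at pH 8.

The oxidation explanation is unproven. I will run a parallel slice without early DTT and read both eluates against an input dilution series.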